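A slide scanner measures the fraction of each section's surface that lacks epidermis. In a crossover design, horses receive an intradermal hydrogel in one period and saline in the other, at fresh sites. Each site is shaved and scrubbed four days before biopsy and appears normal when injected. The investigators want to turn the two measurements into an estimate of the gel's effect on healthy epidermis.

Begin with the skin's history. Shaving and scrubbing can leave invisible ulcers and inflammation days later, so let b be the fraction ulcerated without gel. It cannot be assumed to be zero in either period.

Let g be the fraction the gel would ulcerate in intact skin, and let v be the overlap between the two. Epidermis can only be lost once, so in the simplest model:

Saline reading = b

Gel reading = b + g − v

Difference = g − v

The gel reading alone can therefore overstate harm, while subtraction can understate it. If the injuries overlap fully, the difference is zero even for a damaging gel. Patchy preparation injury also makes b vary between sites, burying small differences.

It follows that b must be measured and kept small. Scan prepared, uninjected skin and untouched skin, and keep preparation identical across periods. Try gentle clipping, with shaving deferred until biopsy, and verify this untested change on pilot sections. Credit the gel only with ulceration above background, and never infer safety from a zero difference when controls are ulcerated.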